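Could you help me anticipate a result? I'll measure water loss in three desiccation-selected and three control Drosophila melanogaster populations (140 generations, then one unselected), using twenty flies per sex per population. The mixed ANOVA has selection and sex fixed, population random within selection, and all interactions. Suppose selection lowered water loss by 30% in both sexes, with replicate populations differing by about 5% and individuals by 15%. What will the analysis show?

Let's start with what selection is tested against. We have 240 flies, but selection was applied to populations, so its denominator is the mean square for population within selection. That gives us 1 and 4 degrees of freedom and a critical F of about 7.7.

Is that too little replication? We can set control water loss to 100 and selected loss to 70, treating your percentages as standard deviations. Each population mean has a variance of 25 from population differences, plus 225/40, or about 5.6, from sampling flies. The standard error of the difference between two sets of three populations is then roughly 4.5. We need a difference of about 12.5 for significance and expect 30, so there is ample room.

Could retaining non-significant interactions change the verdict? In this balanced design, keeping sex by population means we test sex and selection by sex against it, again with four denominator degrees of freedom. Pooling it could change a borderline sex result, but the selection test still rests on the same six population means.

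We should also consider scale. If females lose more water in absolute terms, an equal percentage reduction gives a larger absolute drop in females. Baselines of 110 and 90 would give drops of 33 and 27, a gap of 6 against a standard error of roughly 4. That would usually go undetected, and taking logs removes it.

We should therefore see a clear selection effect, with F(1,4) roughly 40–60 and P around 0.002–0.003, although the realised values could vary widely. Selected flies will lose about 30% less water in both sexes, and selection by sex and sex by population will probably be non-significant. Population variation may reach significance, and a sex effect will depend on the baseline difference between males and females.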